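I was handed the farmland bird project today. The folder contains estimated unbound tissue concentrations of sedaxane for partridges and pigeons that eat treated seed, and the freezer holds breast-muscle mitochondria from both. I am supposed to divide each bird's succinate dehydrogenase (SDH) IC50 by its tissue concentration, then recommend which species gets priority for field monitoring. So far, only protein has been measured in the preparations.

Any inflation of the IC50 goes straight into my margin and makes a bird look safer. That argues against our usual dye assay, because its decylubiquinone competes with sedaxane. I will add no quinone and measure succinate:cytochrome c reductase.

I also need comparable uninhibited SDH activity in both birds' cuvettes. Otherwise my ranking could just reflect loading, even at equal protein.

With cyanide and rotenone present and DMSO constant, I will preincubate with 10 mM succinate, then sedaxane, and start with 50 µM oxidized cytochrome c. Slopes at 550 nm, minus malonate blanks and scaled to vehicle, will give me curves to fit.

Could I be seeing complex III inhibition? Swapping succinate for 20 mM glycerol-3-phosphate keeps that complex and the endogenous quinone while dropping SDH. I want a much higher IC50 there before labeling anything an SDH margin.

I don't know how large the quinone bias is, so I will spike vehicle and half-inhibited reactions with 80 µM decylubiquinone and look for relief. My margins can guide monitoring, but they won't establish toxicity.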